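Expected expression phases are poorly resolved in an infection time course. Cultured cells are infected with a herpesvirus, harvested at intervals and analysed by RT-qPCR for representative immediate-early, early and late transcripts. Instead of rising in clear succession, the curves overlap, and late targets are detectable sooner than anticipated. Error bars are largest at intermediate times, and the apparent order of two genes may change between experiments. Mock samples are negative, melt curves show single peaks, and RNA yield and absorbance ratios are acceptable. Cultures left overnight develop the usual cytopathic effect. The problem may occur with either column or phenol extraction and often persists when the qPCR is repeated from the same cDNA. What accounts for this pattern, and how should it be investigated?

The likeliest cause is asynchronous infection. Bulk RNA averages cells at different stages, so the earliest starters contribute late transcripts while others are still in the immediate-early phase. Variation peaks where the curves are steepest, and its persistence across extraction methods and qPCR repeats points to the cultures.

The causes to consider, in order, are these:

- Entry is staggered. Warm adsorption lets virus enter throughout the inoculation. Bind for an hour at 4°C, wash cold, and add 37°C medium at time zero. If necessary, inactivate remaining surface virus with a one-minute pH 3 citrate wash after 30 to 60 minutes.
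- The effective MOI is low. Uninfected cells are then recruited in later rounds. Retitrate the stock on the same cells and use 5 to 10 PFU per cell.
- Expression starts unevenly after entry. With HSV-1, cells can start hours apart despite synchronised entry, apparently because much of the variation arises in the nucleus, beyond the reach of a citrate wash. Shifting cold-bound cells to 39°C and holding them there narrows onset in Vero cells, and an MOI of about 20 also helps.
- Viral DNA is contaminating the RNA. Many herpesvirus genes lack introns, so genomes give the correct melt peak while mocks remain negative. Treat with DNase, particularly if late targets appear at time zero.
- Handling varies. Keep plates unstacked, use a separate plate for each harvest, and lyse immediately.

Start by running no-RT controls on the existing RNA. A signal within about five cycles of the matching sample indicates appreciable DNA. Check reference gene stability too, since host shutoff can distort normalisation, and consider 18S or a spike-in.

Next, compare warm adsorption with cold binding and stain for an immediate-early protein. For HSV-1, nearly all nuclei should be ICP4 positive by four hours. Many negatives under both conditions suggest insufficient virus, while more uniform staining after cold binding implicates entry timing. If HSV-1 staining stays uneven, compare 37°C with 39°C at MOI 20 on your own targets, since the benefit is uncertain for native genes, especially late ones. Include 39°C mocks, as heat alters host transcription. Repeat the course with three independent infections, sampling hourly to eight hours for HSV or across 72 to 96 hours for HCMV.

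Some overlap will remain because qPCR detects low-level leaky-late expression. If the order is still ambiguous, classify by dependency: immediate-early transcripts accumulate in cycloheximide, whereas true late transcripts are strongly suppressed by phosphonoacetic acid.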